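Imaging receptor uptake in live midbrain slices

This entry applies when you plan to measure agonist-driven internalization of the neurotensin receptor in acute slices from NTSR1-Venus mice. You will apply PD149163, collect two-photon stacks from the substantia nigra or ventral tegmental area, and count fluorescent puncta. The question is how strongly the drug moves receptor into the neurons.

These neurons contain puncta before they meet any agonist, so a single count after treatment overstates the response. Every slice needs its own starting count.

1. Cut 250 μm slices and let them recover in cutting solution for 30 minutes at 33 °C.
2. Hold them in that solution with the antagonist SR48692 at 1 μM until imaging, since peptide released by cutting may internalize the receptor. Puncta will still be present.
3. Move each slice into drug-free imaging solution and take a baseline stack. All its later counts are judged against this one.
4. Add 10 μM PD149163 and count vesicle-sized puncta every 15 minutes for an hour. Despite antagonist carryover, counts rise above controls within about half an hour.
5. Run untreated and antagonist-only slices to show how counts change without agonist.
6. Because pretreatment has no established advantage, begin by stimulating slices from the same mice recovered with and without it, counting blind before and after. Keep it if it consistently enlarges the response, or lowers the baseline without slowing or shrinking the response. Otherwise, use ordinary recovery.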